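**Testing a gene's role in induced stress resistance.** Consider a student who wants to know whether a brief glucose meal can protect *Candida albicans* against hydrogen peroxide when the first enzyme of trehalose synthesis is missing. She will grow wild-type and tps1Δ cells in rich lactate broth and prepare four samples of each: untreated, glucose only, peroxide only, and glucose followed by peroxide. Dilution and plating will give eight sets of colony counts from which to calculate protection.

A plate count records the cells that survive the entire procedure, including the dilution tubes. Lactate-grown tps1Δ cells lose viability in PBS. Hypoosmotic shock is one possible cause, as are nutrient withdrawal and the buffer's ions, so a diluent should be chosen by measured recovery.

Dividing by an unstressed count seems to solve the problem, but if d is the fraction surviving dilution, then:

Measured survival = true survival × d(stressed) / d(unstressed).

These fractions are not known to match. A mismatch biases every replicate, and one that changes with glucose distorts the apparent protection. The student should therefore proceed as follows.

1. Choose matched prototrophic strains. Trehalose is made from UDP-glucose, which makes uridine auxotrophy a possible confounder.
2. Choose lower peroxide doses for the mutant, which is more sensitive. Within a strain, use the same dose with and without the pretreatment of one hour in 1% glucose.
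3. Prepare all eight samples. Hold equal portions for 20 minutes in fresh medium and in 1 M sorbitol, adding PBS if it is under consideration. Sorbitol is workable in this assay, but it has not been shown to give full recovery.
4. Plate the portions and divide each diluent count by its medium count. Compare mutant and wild-type ratios, since division in medium can produce a shortfall by itself.
5. Accept a diluent only if counts stay close to those in medium and the mutant fares no worse than wild type in all four treatments.
6. Run the survival assay in that diluent. Divide each peroxide count by its matching peroxide-free count, then compare survival with and without glucose.

With sorbitol, prototrophs and lower mutant doses, glucose raises survival in the wild type and lowers it in tps1Δ. An assay using PBS and uridine auxotrophs can instead suggest that trehalose synthesis is unnecessary. Because the responsible difference is unknown, the student should use all three measures and draw her conclusion only after the diluent passes.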